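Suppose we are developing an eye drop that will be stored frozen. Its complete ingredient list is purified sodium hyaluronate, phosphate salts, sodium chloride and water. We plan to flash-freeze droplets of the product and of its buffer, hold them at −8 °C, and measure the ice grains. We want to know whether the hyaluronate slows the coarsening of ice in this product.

Now, when would that comparison mislead us? It can do so when the additive will be frozen with cells. Hyaluronate looks inactive alone, yet together with sheep red cells it gives clearly smaller grains, so a negative result for a cell preservative needs rechecking with cells present.

But look at our ingredients. The bottle holds no cells and no cell contents. Adding some to the assay could produce activity that the drops would never have in use. So we compare the product with its buffer, as planned, and take that as our answer.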